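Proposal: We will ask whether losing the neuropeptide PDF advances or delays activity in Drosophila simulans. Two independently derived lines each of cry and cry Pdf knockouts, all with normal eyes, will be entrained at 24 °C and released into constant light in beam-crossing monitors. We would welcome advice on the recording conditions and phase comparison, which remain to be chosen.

Review: Independent lines answer the obvious objection about off-target mutations. My concern is that you seek a single direction of change in an environment that the animals continuously sense. A mutation can alter the response to that environment, so that its apparent effect depends on the setting chosen.

Your flies can still see the light. In D. melanogaster, cry Pdf flies look delayed when it is dim and advanced when it is bright, although cry controls hardly shift. Nobody knows why, so I can only suspect the same of simulans. If it holds, your choice of lamp could decide your conclusion, or create a false species difference.

Test several intensities before assigning a direction to PDF loss. Use about 30 flies per line at each of 30, 300 and 1,000 lux, measured at the tubes. Estimate peaks on day two, in case these rhythms also fade within a few cycles. Bootstrap flies to test whether the difference in circular means varies with intensity, repeat the series, and claim a general advance or delay only if the sign holds throughout.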